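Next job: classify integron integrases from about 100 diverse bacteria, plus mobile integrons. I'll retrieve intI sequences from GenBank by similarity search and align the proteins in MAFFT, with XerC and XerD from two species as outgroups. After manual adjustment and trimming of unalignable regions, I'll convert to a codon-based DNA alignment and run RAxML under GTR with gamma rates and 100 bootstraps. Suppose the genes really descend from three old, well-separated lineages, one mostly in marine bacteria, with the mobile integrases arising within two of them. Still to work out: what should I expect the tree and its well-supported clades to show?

Let's draw three long stems, each ending in a cluster, and ask what could make us recover something else. Because we're analysing DNA, third codon positions will be largely saturated at this depth, and differences in GC content could pull unrelated genes together. To create false major clades, though, that bias would have to outweigh the first and second positions across roughly 300 codons. With well-separated lineages, a protein-guided alignment and gamma rates discounting fast sites, that's unlikely. A protein tree is a cheap check, and we'd expect the same main groups.

Next we add XerC and XerD on a long branch. They could attach in the wrong place, making the root and the order of the deepest splits uncertain, but that should leave the underlying three-way grouping intact.

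So we should expect three major clades, probably with good bootstrap support, one dominated by marine bacteria. The mobile integrases should nest within two of them, among chromosomal relatives, instead of forming a single mobile clade, which indicates at least two origins of mobility. Some short internal branches will be weakly supported, and we should be cautious about which lineage diverged first, but the classification should reflect the real ancestry.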